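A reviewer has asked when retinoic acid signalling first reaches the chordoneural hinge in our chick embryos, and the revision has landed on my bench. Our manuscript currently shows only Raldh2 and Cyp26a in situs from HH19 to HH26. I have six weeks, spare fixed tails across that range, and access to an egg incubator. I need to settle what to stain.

Nearly everyone would reach for RARβ, the textbook target. In late chick tails, though, it stays weak while retinoic acid is acting, so I could wrongly tell the reviewer that the signal never arrives. Crisp staining further up the same embryo would not protect me from that error.

I'll build the series around antisense Crabp2 and keep RARβ as a comparison. Their response elements differ, DR1/DR2 against DR5, though I mustn't present that as the established cause.

The hinge has to be scored as two parts, neural and notochord, on transverse and both medial and lateral sagittal sections. Through HH22, I anticipate label in mesoderm progenitors with the hinge clear. The neural part should be positive by HH24, while distal notochord should show just a few cells by HH26.

The marker's support is modest, so the revision needs a control in this very tissue. I'll incubate HH22 tailbuds for 24 hours with or without RAR and RXR antagonists at 5 µM, matching vehicle and colour development. Reduced hinge staining would tie its onset to retinoic acid.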